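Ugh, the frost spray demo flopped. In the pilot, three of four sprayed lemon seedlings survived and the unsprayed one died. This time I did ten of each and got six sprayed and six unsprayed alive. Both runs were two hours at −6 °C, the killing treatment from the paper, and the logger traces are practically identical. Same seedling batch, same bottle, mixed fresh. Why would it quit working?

Probably nothing changed, because the pilot never showed that it worked. With 60% surviving anyway, your lone control had a 40% chance of dying, and three of four sprayed survivors is unremarkable. A benefit remains possible, but two hours at −6 °C isn't reliably lethal for your seedlings. Published killing conditions can rest on very few plants.

1. Find your own killing temperature by testing five unsprayed seedlings each at −6, −8 and −10 °C for two hours. Choose the mildest that kills nearly all. Even if all five die, true survival could be 45%, so plan for surviving controls.
2. In every run, mist all plants equally and add ice chips at about −2 °C, since lemons can escape by supercooling. Skip the ice if the spray is meant to prevent ice formation.
3. Retest with about twenty per group, randomly placed, spraying controls with water. That can distinguish roughly 70% survival from 20%. Score survival after three weeks.

If the groups still match, drop the spray.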